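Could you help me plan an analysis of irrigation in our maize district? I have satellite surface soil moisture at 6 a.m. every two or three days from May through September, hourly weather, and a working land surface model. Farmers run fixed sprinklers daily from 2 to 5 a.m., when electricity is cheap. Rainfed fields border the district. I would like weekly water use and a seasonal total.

Surface moisture reflects both how much water was applied and how it was delivered. In a land surface model, short pulses can sustain wetter soil than equal continuous input, beyond the effect of observing just after watering. An offset of only 0.01 cm³/cm³ can change the estimate by 20% or more, so a constant-rate assumption could put your season about 50% too high. Building in the sprinkler hours is your priority.

1. Measure the effect in your model, since other groups' findings vary. Run the same total continuously and from 2 to 5 a.m., and compare mean moisture at overpass times. Change the total to find S = Δmoisture/Δirrigation. The expected error is roughly (morning-schedule moisture − continuous-schedule moisture)/S.
2. Make every ensemble member irrigate from 2 to 5 a.m. If those hours are doubtful, rerun with plausible alternatives and report the range.
3. Look for model–satellite offsets over comparable rainfed fields. Don't rescale your data to an unirrigated model's climatology, or you will erase the irrigation.
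4. Sample about 100 amounts per window. Keep the range balanced around a credible value, because excess room on the high side converts noise into extra water, especially in rainy periods.
5. Begin with 16–24-day windows. Although you want weekly values, initial moisture tends to dominate windows shorter than about 10 days. Weekly figures drawn from the longer windows will be smoothed.
6. Give each member the weight exp(−Σ(observed − simulated)²/(2σ²)), summing across the window, with σ the standard deviation of observation error. Normalize, take the weighted mean water input, and subtract observed precipitation. Resample the states and continue through September.
7. Generate a synthetic morning-watered season with satellite-like noise and gaps. Retrieve it under both schedules and several window lengths, and choose the length that recovers it best. Always inspect seasonal bias, because weekly estimates can track the truth closely while all being far too large.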